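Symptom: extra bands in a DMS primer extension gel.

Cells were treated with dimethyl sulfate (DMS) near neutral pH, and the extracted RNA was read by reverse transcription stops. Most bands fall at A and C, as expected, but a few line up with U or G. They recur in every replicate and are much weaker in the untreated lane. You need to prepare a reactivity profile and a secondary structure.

Masking these bands would discard information, and calling them unusual folding could mistake a modification for structure. A reactive U may be pseudouridine, which sequences as U but appears to react more readily with DMS.

Show the U and G stops separately in the profile. Enter them as missing only in the folding input, then test the uridines with the carbodiimide CMCT.

Incubate about 30 micrograms of total RNA, unexposed to DMS, with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, for four hours at 37 °C. Adducts leave ordinary G and U but persist on pseudouridine. Map stops beside a control lacking CMCT, leaving strong natural stops unassigned.

A uridine positive in both assays is probably an accessible pseudouridine. One positive only with DMS may have an unusual environment. Results differ between laboratories, so check your own sites. Until then, report possible pseudouridines, with local environment as the alternative.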